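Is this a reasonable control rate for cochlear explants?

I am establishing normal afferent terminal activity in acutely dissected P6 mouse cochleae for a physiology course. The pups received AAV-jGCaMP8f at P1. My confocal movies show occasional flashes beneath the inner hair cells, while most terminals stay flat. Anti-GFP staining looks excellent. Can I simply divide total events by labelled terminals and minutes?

That gives only a lower bound. Early viral delivery can leave terminals too faint for small transients to register, however well they stain, and no denominator restores those events. In vivo, the shortfall relative to transgenic GCaMP6 can be about tenfold. Establish your control rate with Snap25-GCaMP6s cochleae, since having enough indicator matters more than having the latest one. Weak expression remains a probable explanation, and the gap in explants is uncertain. To check, image both preparations with identical settings and see whether event counts fall as live brightness falls.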